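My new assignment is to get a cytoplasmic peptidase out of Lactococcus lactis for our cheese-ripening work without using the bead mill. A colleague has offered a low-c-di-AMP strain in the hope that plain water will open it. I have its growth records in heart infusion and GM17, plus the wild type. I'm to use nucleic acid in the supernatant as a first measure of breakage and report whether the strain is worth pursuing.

A quick test from either familiar broth could make me reject a useful strain. Both can produce cells that tolerate water, as can growth with NaCl, and rinsing won't remove that protection.

I'll maintain the strains in GM17 but grow the harvest cultures, from a 1% inoculum, in unsalted GY. For one liter I need 13.3 g apiece of yeast extract and glucose, with 10 mL of 0.1 M K2HPO4. One additional mutant culture with 0.2 M NaCl will tell me whether salt suppresses release.

After growth at 30°C to OD600 0.5, pellets from 1.5 mL get two washes: first pH 6.5 potassium phosphate (0.1 M, with 10 mM MgSO4), then the same diluted 1:10. Next come 100 µL of water, a spin within the minute, and 20 µL of supernatant per lane.

Support for this amounts to a few qualitative gels, so I'll include GM17-grown cells to check the effect myself. Bright bands won't give me an enzyme yield, either. I must assay peptidase in the water and washes against a milled sample.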